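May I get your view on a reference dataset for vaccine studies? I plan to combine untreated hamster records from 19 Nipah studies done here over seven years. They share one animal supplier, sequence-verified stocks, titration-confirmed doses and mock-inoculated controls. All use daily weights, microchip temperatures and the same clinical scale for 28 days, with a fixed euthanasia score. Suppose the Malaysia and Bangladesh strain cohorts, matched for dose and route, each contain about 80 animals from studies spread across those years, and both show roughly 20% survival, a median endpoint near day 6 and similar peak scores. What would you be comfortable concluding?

My first thought is whether seven years of batch variation could be hiding a strain difference. For that, one strain would need to be concentrated in a period when the animals, inoculum or scoring differed. But both cohorts span those years, with the same supplier, verified stocks, confirmed doses and a fixed euthanasia score. Any remaining drift should affect both about equally, so I'm happy to pool them.

Then there's precision. With 80 animals each, 20% survival carries a 95% interval of roughly nine percentage points either way, and the difference between strains roughly twelve, perhaps a little more with study included as a random effect. That argues against a large difference while leaving room for a modest one. The matching time to endpoint and peak scores point the same way.

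So I'd conclude that, at this dose and route, the two strains cause comparable disease in your hamsters, with about 80% reaching the endpoint and a median near day 6. That's a sound reference for planning and powering your vaccine studies.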